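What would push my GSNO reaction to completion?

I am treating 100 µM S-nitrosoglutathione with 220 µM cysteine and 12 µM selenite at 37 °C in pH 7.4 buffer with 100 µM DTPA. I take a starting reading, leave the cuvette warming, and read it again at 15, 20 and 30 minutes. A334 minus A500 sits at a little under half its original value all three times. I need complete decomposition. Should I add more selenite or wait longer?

It was probably complete before you came back. Under these conditions, GSNO is essentially used up in five or six minutes. Secondary products then absorb increasingly across 250–600 nm, settling at around 13 minutes, so all three readings would lie on their plateau. Subtracting A500 leaves part of that signal behind. Since your GSNO contributes only about 0.09 per centimetre, a leftover product signal of 0.04 would make total loss read as 55%. More selenite could make it look worse.

Here is how to find out.

1. Measure the spectrum of fresh GSNO alone. Put in the selenite, start with cysteine, and immediately begin taking full spectra every half minute for about 30 minutes.
2. Draw A = A334 − A500 against time and look for an early trough. Follow uncorrected 480 nm absorbance too, since it rises as products accumulate.
3. Work out (A_start − A_min)/A_start and note the time of the trough. If a rise follows, the true fraction may be higher, because product formation can overlap the decay. Above all, see whether the 334 nm band has disappeared.
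4. Obtain the rate from A(t) = c + a·exp(−bt), using only the downward stretch. Use b to compare doses.
5. Try 0.5–3 µM selenite. It works more slowly, but can still remove most or all of the GSNO with less interference.

Alongside these, run cysteine and GSNO without selenite, which should change little. Also run cysteine and selenite without GSNO to see the products absorb. That is not a dependable blank for subtraction, because GSNO may affect their formation. A Griess test provides independent evidence of release, although nitrite may account for only about 70% of the starting material.

Reactions can truly stop short when thiol is scarce, for example at 40 µM cysteine, but yours has far more. Do not report your present readings as percent decomposition.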